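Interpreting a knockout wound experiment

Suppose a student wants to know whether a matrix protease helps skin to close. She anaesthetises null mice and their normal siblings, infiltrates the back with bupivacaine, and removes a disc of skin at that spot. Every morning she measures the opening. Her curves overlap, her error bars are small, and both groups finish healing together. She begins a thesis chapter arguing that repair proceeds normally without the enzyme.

Her argument assumes that a treatment given to everyone affects everyone equally. Yet bupivacaine can delay early healing well beyond its hours of numbness, and normal animals may lose the very advantage she set out to measure. Wounds can later catch up, concealing the delay. Small error bars offer no protection against this bias.

Before calling the enzyme dispensable, she must repeat the comparison without the drug. She should randomise each genotype to saline or bupivacaine in one experiment, with other pain relief chosen by veterinary staff for all groups.

She then divides each area by its starting value, averages each pair of consecutive days, and adds those averages over days 0–5. Larger totals mean slower closure. With mice as replicates, she calculates the null-minus-normal gap under saline, subtracts the gap under bupivacaine, and attaches a confidence interval.

The effect is not seen in every laboratory, so she should check whether the drug slows her normal mice while narrowing the gap. Until then, her chapter must name bupivacaine and leave the enzyme's role open.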